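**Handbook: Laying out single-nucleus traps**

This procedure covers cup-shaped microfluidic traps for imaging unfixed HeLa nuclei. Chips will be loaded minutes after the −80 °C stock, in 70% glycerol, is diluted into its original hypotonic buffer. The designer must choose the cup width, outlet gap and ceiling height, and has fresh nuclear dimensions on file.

A layout copied from the file risks oversized traps. On glass, these stored nuclei are about a quarter narrower and a third shorter soon after dilution.

1. Measure about 20 stored nuclei alongside fresh ones, using your loading buffer and timing, because shrinkage in suspension is unconfirmed.
2. If a gap persists, sketch with fresh width × 0.74 and fresh height × 0.67 to approximate the smaller nuclei.
3. Those factors are unproven in devices, so finalise the mask from your measured stored widths and heights.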